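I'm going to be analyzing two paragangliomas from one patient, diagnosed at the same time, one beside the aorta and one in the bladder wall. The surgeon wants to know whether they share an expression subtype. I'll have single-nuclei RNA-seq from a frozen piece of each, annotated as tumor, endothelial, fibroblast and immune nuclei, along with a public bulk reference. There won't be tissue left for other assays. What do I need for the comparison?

I need a summed profile per tumor, but its makeup matters. An all-nuclei sum usually lands with the tumor's bulk profile, yet normal nuclei sometimes drag it elsewhere, which could make one subtype look like two. Keeping only neoplastic nuclei brings it back. Experience varies between labs, so I'll project both versions of each tumor and see whether they agree. I have no bulk to break a tie. If each tumor's two calls agree, I'll compare the tumors directly. Otherwise, I'll inspect the normal cells and subtype markers and report the comparison as uncertain.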